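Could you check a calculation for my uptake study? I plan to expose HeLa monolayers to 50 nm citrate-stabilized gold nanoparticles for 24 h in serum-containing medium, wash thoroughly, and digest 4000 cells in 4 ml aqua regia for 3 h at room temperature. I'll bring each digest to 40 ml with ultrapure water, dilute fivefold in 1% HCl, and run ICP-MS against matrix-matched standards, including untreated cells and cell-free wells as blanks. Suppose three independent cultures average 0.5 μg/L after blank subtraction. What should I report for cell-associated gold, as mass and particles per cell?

Let's follow the gold from the dish to the detector. Washing removes free particles but leaves those inside cells, those stuck to membranes and some on the plastic. The cell-free wells approximate the plastic contribution, provided they receive the same particle dose and washes. Membrane-bound gold stays in our number, which is appropriate for a cell-associated measurement.

Next we digest. Could room temperature leave particles undissolved? Aqua regia attacks even bulk gold without heating, and here it has three hours to penetrate a 25 nm radius. Our 4000 cells supply only a few micrograms of organic matter against 4 ml of acid, so they cannot appreciably shield the gold or exhaust fresh reagent. Could dissolved gold then be lost to the tube walls? We dilute to 10% aqua regia and then into HCl, so it remains a soluble chloride complex, and the matched standards account for the acid's effect on signal.

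Now we work backwards. Multiplying 0.5 μg/L by five gives 2.5 μg/L in the 40 ml digest, or 100 ng of gold. Dividing by 4000 cells, counted at harvest, gives 25 pg each. A 50 nm sphere has a volume of 6.54 × 10⁻¹⁷ cm³, so at 19.3 g/cm³ it weighs 1.26 fg.

We should report 25 pg of cell-associated gold per cell, equivalent to about 2.0 × 10⁴ particles per cell assuming 50 nm gold cores, with the standard deviation across the three cultures.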